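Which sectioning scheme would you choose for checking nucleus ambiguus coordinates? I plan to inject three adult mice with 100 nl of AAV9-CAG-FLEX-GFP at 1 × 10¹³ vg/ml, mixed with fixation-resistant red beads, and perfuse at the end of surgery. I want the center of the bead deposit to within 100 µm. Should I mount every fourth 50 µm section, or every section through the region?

You might be warned that GFP won't have time to appear, but you're measuring beads, which need no expression.

A concentrated agent going into a life-sustaining region does give me pause, because animals can recover nicely and then fail before the readout. AAV in the ventrolateral medulla can cause sudden toxicity of unknown origin after two to three weeks. People tracing to the heart therefore dilute about tenfold, to 1–2 × 10¹² vg/ml, and give 50 nl at each of three sites.

To affect a result, though, that delay has to elapse. Your dose might well be harmful in a month-long experiment, but these mice are perfused on the day, with the beads already in place. Keep the mixture and choose on resolution alone. Every fourth section samples at 200 µm intervals and could miss a compact deposit, so mount every section, in order, and take the center from the full series.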